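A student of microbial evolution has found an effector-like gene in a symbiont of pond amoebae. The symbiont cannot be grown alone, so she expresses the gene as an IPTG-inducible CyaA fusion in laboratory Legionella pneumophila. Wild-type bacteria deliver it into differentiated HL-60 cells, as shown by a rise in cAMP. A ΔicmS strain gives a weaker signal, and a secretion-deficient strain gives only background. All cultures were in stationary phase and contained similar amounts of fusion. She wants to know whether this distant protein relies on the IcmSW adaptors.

Stationary-phase ΔicmS bacteria have two defects: they lack an adaptor, and they have lost DotL, the Dot/Icm coupling protein, to the protease ClpAP. During exponential growth they have only the first.

**Question 1. Why does her well-matched comparison leave the matter open?**

Answer: A shortage of DotL reduces export whether or not the cargo uses IcmSW. Only the mutant develops that shortage, so equal culture age and equal fusion levels cannot control for it. Her weaker signal could reflect true dependence, a depleted apparatus or both.

**Question 2. How should she repeat the measurement?**

Answer: Above all, she should take the bacteria in late exponential phase, before DotL is lost. The transporter is operating by then, and induction ensures that there is fusion to export.

To locate that point, she samples both strains each hour across the growth curve and immunoblots equal quantities of cells for DotL. She then grows fresh cultures and adds enough IPTG in early exponential phase to give comparable, detectable fusion levels. About 2.5 hours of induction is a reasonable working period, started sooner if necessary. She harvests while the cultures are still getting denser and their DotL levels agree, without waiting for peak motility. Finally, she washes the bacteria, spins the same number onto each well of host cells and assays cAMP at one hour.

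**Question 3. What would justify calling the protein dependent?**

Answer: She subtracts the secretion-deficient background from each reading and divides the mutant's value by the wild type's. She does the same for RalF, an independent control, and SdeA, a dependent one. A low quotient for her protein is persuasive when RalF is close to unity and SdeA is strongly reduced. Should RalF also fall despite equal expression, she needs an earlier harvest. There is no established correction factor for her old readings, although testing RalF in both phases would indicate how biased they were. If she moves on to ΔicmW, she must check DotL stability afresh.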